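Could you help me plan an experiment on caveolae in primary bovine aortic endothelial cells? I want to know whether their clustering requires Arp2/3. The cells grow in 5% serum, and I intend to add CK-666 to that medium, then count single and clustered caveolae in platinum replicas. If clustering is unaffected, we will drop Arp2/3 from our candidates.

Before dropping it, you need to see that the caveolae have lost their branched actin. Mammalian cells in culture can hold on to a great deal of it when CK-666 is given in 2–10% serum, so unchanged clusters might still be supported by it.

Try a regimen that gives strong, though incomplete, inhibition at clathrin lattices in PtK2, HeLa and U2OS cells. How well it carries over to endothelial caveolae isn't established, so begin with a pilot.

1. Move attached cells into DMEM with 0.1% fetal bovine serum for about 18 hours, watching for detachment.
2. Treat for 4 hours with 200 µM CK-666 in L-15 with 0.1% serum.
3. Run DMSO coverslips through the same starvation.
4. In both sets of replicas, count the proportion of caveolae touching branched networks, leaving unbranched filaments out.

If the cells cannot tolerate starvation, keep their serum and make the same count. Retain Arp2/3 as a candidate unless clustering persists with branched actin largely absent.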